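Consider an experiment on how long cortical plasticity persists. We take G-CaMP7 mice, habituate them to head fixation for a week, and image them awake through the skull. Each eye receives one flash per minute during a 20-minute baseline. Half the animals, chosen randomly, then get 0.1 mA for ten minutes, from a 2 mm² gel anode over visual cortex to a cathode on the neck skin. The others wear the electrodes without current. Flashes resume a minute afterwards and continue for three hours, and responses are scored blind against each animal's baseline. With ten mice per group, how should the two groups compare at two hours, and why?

We expect the stimulated mice to show larger flash responses relative to baseline, while the sham mice stay near theirs. The current density at the anode is 5 mA/cm², a substantial dose over a mouse's thin skull. Anodal stimulation for ten minutes can produce lasting synaptic strengthening, probably involving noradrenaline, astrocytic calcium and NMDA receptors.

We might wonder whether the mice simply feel the current and are startled, since the shams feel nothing and arousal does increase visual responses. For that to explain a difference at two hours, however, the arousal would have to persist or leave a durable trace of its own. Startle passes in seconds, and the accompanying arousal generally fades over minutes. The animals are used to restraint, and no flashes are paired with the current. A reaction could therefore colour the first few responses, but it is an unlikely source of a sustained increase.

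At two hours, we should still find enhanced responses in the stimulated group, most plausibly reflecting plasticity induced in the cortex.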